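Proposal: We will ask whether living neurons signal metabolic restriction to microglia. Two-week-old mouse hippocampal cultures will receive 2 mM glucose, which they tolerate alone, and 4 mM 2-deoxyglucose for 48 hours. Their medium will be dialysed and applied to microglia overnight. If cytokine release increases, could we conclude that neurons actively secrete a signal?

Review: Viability is being inferred from a gentler condition than the experiment, and dependencies often surface only under load. Blocking substance P, for example, dampens gut nerve responses to prolonged, strong distension but not brief distension, probably because the latter releases little. Here, inhibition may expose a glucose shortage, and material from dead neurons could pass for a secreted signal.

The 1:2 ratio is no safeguard. Neuronal death increases as absolute glucose drops, despite less inhibitor, for reasons not yet established. Please use 10/20 mM, which can preserve control survival, with a glucose-matched mannitol control. Count propidium iodide-positive nuclei in the donor cultures, and argue for secretion only if they show no excess death.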